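A negative control in a targeted delivery assay is meant to show how much cargo enters cells without the receptor. For human EGFR, unmodified hamster cells often serve. They can nevertheless admit a little cargo specifically, probably through their own EGFR, so background is better measured by blocking the receptor within each line. More generally, a stock's supposed lack of an activity needs testing in that same stock.

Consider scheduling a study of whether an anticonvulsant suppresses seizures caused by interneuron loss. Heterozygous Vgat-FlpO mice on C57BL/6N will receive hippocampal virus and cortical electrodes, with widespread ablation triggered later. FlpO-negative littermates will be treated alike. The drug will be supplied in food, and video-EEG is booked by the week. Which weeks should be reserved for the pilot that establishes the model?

Any schedule that begins after treatment presumes that the engineered stock starts from zero, and so assigns its native activity to the treatment. The hamster cells are presumed to have no specific uptake, and these mice no epilepsy. However, Vgat-FlpO heterozygotes can seize after injection and implantation without ablation. The evidence is limited to one colony, and impaired inhibition from the insertion is only one explanation.

Whereas the hamster signal is small, this background can rival the seizure rate weeks after ablation. Noncarriers cannot reveal it, and the drug might end up being tested against seizures unrelated to cell loss.

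The counterpart of blocking within a line is withholding ablation from randomly chosen, identically operated carriers. For both carrier groups, leave two weeks for recovery and then reserve at least six consecutive weeks, one before ablation, one for the treatment that triggers it and four after. Analyse each week separately as a change from baseline. Plan for severe clusters in the first week after ablation, little difference in the second, and a modest excess thereafter. Schedule the drug for a window in which ablated carriers clearly exceed unablated ones.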